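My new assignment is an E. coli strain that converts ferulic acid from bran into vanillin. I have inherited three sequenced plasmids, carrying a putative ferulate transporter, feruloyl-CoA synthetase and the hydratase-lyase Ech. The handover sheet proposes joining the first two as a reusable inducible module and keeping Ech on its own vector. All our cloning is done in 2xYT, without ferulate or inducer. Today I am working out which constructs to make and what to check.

Ech has to go onto the module before or at the moment I join the transporter and synthetase. I will check that no intermediate carries that pair alone.

Leaving out inducer and ferulate does not guarantee an idle module. There will be some background expression, and 2xYT contains plenty of yeast extract, which might supply aromatic acids. If these become thioesters that the host cannot use, even slow formation could exhaust its limited CoA. I would then be selecting for broken plasmids.

Ech needs only water to turn feruloyl-CoA into vanillin and acetyl-CoA, which the cell readily recycles. Modest activity should cover a trace flux, so three genes may clone more easily than two. I can keep the separate Ech vector as well.

After sequencing, I will assay thioester formation. I will also probe uptake by comparing growth with a transporter-free control across ferulate concentrations, both induced and uninduced.

The support for this precaution is qualitative and comes only from benzoate. Plating the two-gene assembly on both defined and rich media would help show whether it matters for ferulate.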